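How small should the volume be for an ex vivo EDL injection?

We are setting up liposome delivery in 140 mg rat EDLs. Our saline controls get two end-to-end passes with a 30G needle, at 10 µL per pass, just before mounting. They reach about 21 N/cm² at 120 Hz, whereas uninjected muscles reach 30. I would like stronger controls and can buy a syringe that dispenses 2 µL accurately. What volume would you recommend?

Keep the volume for now and try changing the passes. Your controls are at 21/30 = 0.7 of normal, about what two lengthwise insertions leave even with an empty syringe. A 30G needle costs far more force than its diameter suggests, whereas 20 µL of saline adds no detectable deficit. Smaller deposits along the same tracks are unlikely to help.

This has not been widely tested, so verify it before buying anything. Prepare uninjected, dry-needle and saline muscles with the same delay before recording. Test at 100–200 Hz, as the difference may not show at 60 Hz or in twitches.

If dry-needle and saline forces agree, pilot a single pass or two shorter ones, and check that the liposomes still spread adequately. If saline is clearly worse, examine the solution and then try less of it.

Once you have chosen a technique, fix the track count, length and direction. Evaluate liposomes against vehicle delivered identically, and include the uninjected specific force so readers can see what delivery costs.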